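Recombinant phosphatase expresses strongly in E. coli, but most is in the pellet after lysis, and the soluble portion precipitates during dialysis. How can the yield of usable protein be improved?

Your protein is most likely being made faster than it can fold, so even the soluble portion is partly aggregated. I'd slow expression first: grow to an OD600 of about 0.6, cool to 16 to 18 °C, and induce overnight with 0.1 mM IPTG. If it's a metal-dependent phosphatase, supply the cofactor too. For PP1 and its relatives, 1 mM MnCl2 in the medium and buffers is usual.

The precipitation could also have its own causes, in roughly this order:

- The salt may be too low or the pH too close to the pI. Keep 300 to 500 mM NaCl and 10% glycerol throughout, and stay at least one pH unit from the pI.
- The protein may be too concentrated. Dilute peak fractions to about 1 mg/mL straight away, and use a desalting column instead of overnight dialysis.
- Cysteines may be oxidising, particularly in a tyrosine phosphatase. Include 0.5 to 1 mM TCEP.
- If it's His-tagged, leached nickel can aggregate it as the imidazole leaves. Add 1 mM EDTA after elution, provided the enzyme doesn't need metal.
- If you cleave a tag during dialysis, that may be what kept it soluble. Compare with an uncleaved sample.

To tell these apart, dilute or desalt small aliquots of eluate into buffers that each differ in one ingredient. Leave them overnight at 4 °C, spin, and run the supernatants on a gel. Check your lysis under a microscope too, because unbroken cells can pass for inclusion bodies.

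If it remains mostly insoluble, try an MBP or SUMO fusion, GroEL/GroES coexpression, or a construct trimmed to the catalytic domain. Refolding from urea is a later option, and some phosphatases, notably the PP2A catalytic subunit, are better made in insect or mammalian cells.

Judge each change by total activity on pNPP or DiFMUP and by size exclusion, since soluble aggregates look fine on a gel. Flash-freeze the good fractions in single-use aliquots.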